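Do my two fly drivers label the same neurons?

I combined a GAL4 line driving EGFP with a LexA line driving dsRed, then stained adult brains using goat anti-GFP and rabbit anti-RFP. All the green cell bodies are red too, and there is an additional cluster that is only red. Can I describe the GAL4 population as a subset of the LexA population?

Not yet, because you would get that same nested pattern from completely separate populations if your anti-RFP also recognized EGFP. Some rabbit antibodies do. The extra cluster cannot reassure you, as dsRed-only neurons stay red-only either way.

Dissect flies carrying just GAL4 and its EGFP reporter, plus flies carrying just LexA and its dsRed reporter. Use the full antibody cocktail and identical fixation and confocal settings. Then ask whether the EGFP-only neurons, from weakest to strongest, have red signal.

If they don't, set your red threshold above their background, confirm that it detects the dsRed-only neurons, and score the overlap.

If they do, drop the anti-RFP primary. Signal that vanishes implicates it, while signal that stays suggests bleed-through, autofluorescence or a secondary. Validate a replacement on the same genotypes, or look at native dsRed without anti-RFP, bearing in mind that faint neurons can be lost.

Your antibody may well be fine. The evidence is sparse and comes from cultured cells, which is why you should check in brains.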